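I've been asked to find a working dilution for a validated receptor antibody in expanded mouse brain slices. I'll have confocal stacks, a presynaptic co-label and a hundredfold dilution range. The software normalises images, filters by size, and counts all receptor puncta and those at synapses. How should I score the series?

Both counts depend on what I'm varying, so their quotient could stay healthy as both deteriorate. I remember that in a virus-free influenza assay, added polymerase can reduce a reporter's output yet raise its normalised score, because the reference falls too.

My reference would be all receptor puncta, and I might approve a stain that misses most synapses. On ultrathin sections, sparse evidence shows the synaptic fraction staying level while detected density drops two- to eightfold. For gels, that's only a suspicion.

I'll test it by plotting both the fraction and synapses per pre-expansion volume, with one cutoff. Then I'll choose a dilution that keeps density high, leaving the fraction mainly for comparisons between antibodies to this receptor.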